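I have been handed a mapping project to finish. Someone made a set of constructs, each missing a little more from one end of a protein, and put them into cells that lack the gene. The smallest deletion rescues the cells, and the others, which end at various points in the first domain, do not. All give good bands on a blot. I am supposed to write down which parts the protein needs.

Before writing, I should ask what each dead construct still carries. Every one has a piece of the first domain, which could misfold or obstruct the rest while giving a perfectly good band. They might all fail for that one reason, and cutting further could bring activity back.

So I need the remainder by itself. I will locate the domain's far boundary, delete through it at several nearby endpoints, and measure rescue against wild type and empty vector. Reproducible rescue would make the domain dispensable in this assay. Until I have those constructs, the requirement is unresolved.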